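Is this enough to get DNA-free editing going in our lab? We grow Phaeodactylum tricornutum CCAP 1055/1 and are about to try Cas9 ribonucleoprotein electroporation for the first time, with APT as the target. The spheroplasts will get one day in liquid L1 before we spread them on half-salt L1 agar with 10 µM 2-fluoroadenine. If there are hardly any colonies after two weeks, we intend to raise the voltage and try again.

Nearly bare plates would have you blaming delivery when the editing may have worked well. With that recipe, expect to lose almost all your resistant colonies at the selection step.

Add 5 µg/ml adenine to the agar alongside the 10 µM 2-fluoroadenine. It sounds wrong, since APT is the enzyme that salvages adenine and wild-type cells barely grow at that dose, but freshly edited cells yield far more colonies with it. Keep your one-day recovery, and pour the supplemented plates before you think about changing the voltage.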